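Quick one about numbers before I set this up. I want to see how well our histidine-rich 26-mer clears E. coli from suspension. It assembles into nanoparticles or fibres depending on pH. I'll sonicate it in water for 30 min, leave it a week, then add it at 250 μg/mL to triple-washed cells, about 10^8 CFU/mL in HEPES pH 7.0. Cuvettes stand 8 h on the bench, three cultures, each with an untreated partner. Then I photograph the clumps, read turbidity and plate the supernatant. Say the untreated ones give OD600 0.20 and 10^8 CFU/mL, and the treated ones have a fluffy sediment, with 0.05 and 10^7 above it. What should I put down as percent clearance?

Plating counts the viable cells left in suspension, as colony-forming units, whereas OD600 responds to anything that scatters light, including dead cells and peptide assemblies. The plates are therefore the better basis for clearance, with each treated sample compared against its untreated partner at 8 h to allow for ordinary settling and loss of viability.

Histidine is mostly uncharged at pH 7, so I did wonder whether the peptide could drop out by itself and make that fluffy sediment. It could contribute, and the photograph alone wouldn't tell you what the clumps contain. To mislead you about clearance, though, it would have to lower your readings while leaving the bacteria where they were. Peptide settling alone can't remove nine tenths of the colonies, and any that stays suspended raises the OD. Both readings have fallen well below those of the untreated cells, so bacteria really have left the suspension. If settling fibres carried them down, that still counts.

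Put down **90% clearance by viable count**, a 1-log reduction, from 100 × (1 − 10^7/10^8). Calculate it for each of the three pairs and report the mean and standard deviation. Alongside it, give the **75% drop in turbidity**, from 100 × (1 − 0.05/0.20). The two needn't match, since residual peptide and nonviable cells scatter light without forming colonies, and a small suspended clump gives only one colony.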